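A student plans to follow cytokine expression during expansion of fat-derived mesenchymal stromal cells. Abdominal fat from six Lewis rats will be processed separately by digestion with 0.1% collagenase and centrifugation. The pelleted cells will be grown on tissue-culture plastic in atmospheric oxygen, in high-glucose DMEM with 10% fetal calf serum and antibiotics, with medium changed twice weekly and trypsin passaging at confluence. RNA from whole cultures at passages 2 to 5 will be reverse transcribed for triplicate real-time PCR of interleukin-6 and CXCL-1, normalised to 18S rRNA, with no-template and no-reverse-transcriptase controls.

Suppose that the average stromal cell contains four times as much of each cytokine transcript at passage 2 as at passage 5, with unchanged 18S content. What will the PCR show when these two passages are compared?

Because the RNA comes from whole cultures, the first thing to consider is whose transcripts you are measuring. The pellet from digested fat contains macrophages and other leukocytes alongside stromal cells. Macrophages adhere to plastic and can express both cytokines, so their gradual disappearance could exaggerate a decline with passage.

By passage 2, however, medium changes will have removed nonadherent cells, trypsinisation will have left many firmly attached macrophages behind, and the stromal cells will have outgrown most of the rest. A rough expectation is a few percent leukocytes or less. Stromal cells are themselves substantial producers of interleukin-6 and CXCL-1, so this minority has a lot of signal to compete with. Assuming similar RNA content, a 2% contaminant that vanished by passage 5 would need about fifty times the stromal expression per cell to turn your fourfold difference into eightfold. Even at five times the stromal level, it would give only about 4.3-fold. Nothing in these unstimulated cultures suggests the extreme case, although CD45 PCR on the same cDNA would be an easy way to document purity.

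The other consideration is the reference. A change in 18S per cell as growth slows would distort the ratio, but you have specified that it stays constant. Its abundance just means that the cDNA needs enough dilution for reliable baseline setting and amplification in the linear range.

The PCR should therefore show about four times as much normalised interleukin-6 and CXCL-1 at passage 2 as at passage 5. With equal input and near-ideal efficiency, 18S will cross threshold at the same cycle and each cytokine about two cycles later at passage 5. Taking passage 2 as the calibrator, the student should obtain a ΔΔCt near +2 and relative expression near 0.25, reflecting the real decline in the stromal cells.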